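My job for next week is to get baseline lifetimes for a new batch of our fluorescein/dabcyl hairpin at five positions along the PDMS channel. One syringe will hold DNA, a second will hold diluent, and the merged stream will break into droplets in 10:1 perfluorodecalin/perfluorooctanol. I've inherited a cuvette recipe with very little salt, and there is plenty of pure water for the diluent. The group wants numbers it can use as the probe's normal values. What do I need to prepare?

Most people would reuse the recipe, perhaps after running a quick salt series in a cuvette. That series would reassure me for no good reason. This hairpin has the same cuvette decay at low salt as at 150 mM NaCl, but in droplets in our carrier, low salt distorts the decay. I'd be handing the group an effect of the droplet format as the probe's baseline. The water-oil interface is the likely cause, given how much surface a droplet has for its volume.

The fix is 150 mM NaCl. With that, droplet and cuvette decays match, and an equilibrated sample gives an unchanged decay along the channel, which is just what I need for five positions.

So I'll make one bottle of 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Water is out as the diluent, because it would lower the salt as the streams merge. At equal aqueous flow rates, 2 µM hairpin in the syringe gives 1 µM in the droplets. I'll let the DNA equilibrate and fill both syringes using that one buffer.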